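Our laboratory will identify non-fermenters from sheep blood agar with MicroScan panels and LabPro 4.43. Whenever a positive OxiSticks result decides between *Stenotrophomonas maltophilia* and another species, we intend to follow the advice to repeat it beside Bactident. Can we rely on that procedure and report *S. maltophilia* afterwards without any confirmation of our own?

That depends on the two readings, as you can work out from how the name is produced.

LabPro combines the well reactions with your oxidase entry into a biotype code. One different entry therefore makes a different code, and a positive can turn *S. maltophilia* into another non-fermenter. Since the wrong name can also score highly, the score cannot validate the entry.

The evidence must then come from the bench. Some isolates read positive with OxiSticks and later negative with Bactident, probably through a product difference, but separate tests can also differ in culture condition and technique. It follows that both products belong on one fresh culture, with controls, read blind at their specified times.

If both are negative, the original positive has failed to repeat even with its own product. If either is positive, nothing has established that negative is the correct entry.

So record both readings. After two negatives, rely on the oxidase-negative biotype, counting 85% or more as high probability. After any other pair, confirm the species by an independent method.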